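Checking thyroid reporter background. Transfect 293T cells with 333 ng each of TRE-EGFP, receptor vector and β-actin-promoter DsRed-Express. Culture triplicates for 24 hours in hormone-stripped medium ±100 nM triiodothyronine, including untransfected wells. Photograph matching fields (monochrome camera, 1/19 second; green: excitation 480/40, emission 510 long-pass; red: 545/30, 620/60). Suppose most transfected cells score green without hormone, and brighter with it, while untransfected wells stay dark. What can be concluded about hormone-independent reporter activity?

A monochrome camera records every photon that passes the filter, regardless of colour. Here the green channel excites at 460–500 nm and collects everything above 510 nm. DsRed-Express absorbs appreciably in that excitation band, at very roughly a quarter to a third of its peak, and its emission near 580 nm passes straight through the long-pass filter. Driven by a strong constitutive promoter, it could easily match or exceed basal EGFP.

If the reporter were completely silent without hormone, most transfected cells would therefore still score green, and would brighten when T3 induced real EGFP. Untransfected wells would remain dark, because they lack DsRed as well. They exclude autofluorescence but cannot reveal this bleed-through. Genuine promoter leak or residual hormone remains possible, although unliganded receptor usually represses such elements.

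Nothing can yet be concluded about hormone-independent activity, and much of the baseline signal is probably DsRed. The increase with T3 supports induction if red intensity is unchanged, but its fold size will be underestimated. The cells should be reimaged through a green band-pass filter, about 510–540 nm, alongside DsRed-only transfectants at the same exposure. Only signal above that control counts as basal reporter expression.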